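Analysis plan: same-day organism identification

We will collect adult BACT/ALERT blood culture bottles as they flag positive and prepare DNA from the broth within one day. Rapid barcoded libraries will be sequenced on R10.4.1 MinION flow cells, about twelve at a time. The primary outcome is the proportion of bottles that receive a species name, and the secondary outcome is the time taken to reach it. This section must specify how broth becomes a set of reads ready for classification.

The usual approach is to strip out the patient's DNA before sequencing, but this risks the run for a modest return. Growth in the bottle has typically left only about a third of the bases human, so flawless depletion would raise microbial yield by roughly 60%. In one laboratory at least, the depleting MolYsis and QIAamp DNA Microbiome kits produce dilute, impure extracts that give no usable nanopore sequence.

We will therefore extract 1–1.5 mL of untreated broth with the QIAamp BiOstic Bacteremia kit, allowing 1.5 hours. Extracts with A260/230 below 2.2 or A260/280 below 1.8 will receive a 1.8× AMPure XP cleanup. Adaptive sampling will be off, and NoHuman at default settings will remove human reads before classification.

The first several bottles, pooled as usual, will show our own human fraction. We will trial depletion only if most bases are human and coverage also falls short. Otherwise, every bottle will be extracted directly, and any shortage of data will be met with longer runs or smaller pools.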